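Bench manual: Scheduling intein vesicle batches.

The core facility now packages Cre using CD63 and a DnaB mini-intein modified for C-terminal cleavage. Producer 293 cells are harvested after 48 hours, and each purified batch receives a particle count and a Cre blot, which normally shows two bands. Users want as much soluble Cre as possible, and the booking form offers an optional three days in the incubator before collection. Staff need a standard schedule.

1. Let cleavage proceed during culture, because release effectively stops by isolation. For the same reason, NS3 versions are grown without asunaprevir. Cutting appears slow enough for cargo to load first.
2. Purify at 4°C and freeze at −80°C. Drop the incubator option, since warming frees no appreciable additional cargo.
3. Report free / (free + fusion) and free Cre per particle as final values. If they are low, change the culture conditions or linker.
4. Blot one warmed aliquot against a frozen one for each new construct, because the evidence is limited.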